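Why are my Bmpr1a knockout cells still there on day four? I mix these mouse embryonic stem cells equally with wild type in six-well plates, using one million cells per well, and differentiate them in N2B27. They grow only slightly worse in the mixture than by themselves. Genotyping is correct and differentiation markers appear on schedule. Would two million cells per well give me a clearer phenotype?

Go the other way and try about 95,000 of each genotype per well, which is close to 20,000 total cells/cm².

Hunger helps these mutants. Amino acid shortage induces ATF4, which keeps them alive, and wild-type cells can only eliminate them when there is extracellular L-proline to turn ATF4 down. A million cells may already be draining the supply, so doubling them would probably protect the knockouts further.

Set up totals of 95,000, 190,000 and 380,000 beside your present million, each with equally dense single-genotype wells. Experience varies among labs, and this series will show whether the trend holds for you. Give a fixed volume of fresh medium daily, with around 0.2 mM proline. Don't spike in a surplus, as it kills cells regardless of competition.

At days three and four, work out knockout fold growth as harvested over seeded cells. Elimination equals 1 − (fold growth with wild type / fold growth without). Use whichever density maximises this without compromising the single-genotype wells. Day-three staining should then show knockout ATF4 falling only in the mixtures.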